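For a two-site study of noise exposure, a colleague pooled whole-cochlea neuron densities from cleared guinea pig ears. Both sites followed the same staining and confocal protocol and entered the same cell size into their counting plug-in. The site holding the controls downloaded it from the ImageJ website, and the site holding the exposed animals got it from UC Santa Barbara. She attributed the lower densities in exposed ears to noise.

The software alone could produce this apparent loss. Those sources supply different versions of ITCN. The ImageJ website's reportedly has no adjustable threshold, operates at 0.0 and finds around 1.6 times as many spiral ganglion neurons as a person would. She should confirm both sites' settings and recount everything in the Santa Barbara version at 0.1. If that is impossible, she should multiply only the densities obtained at 0.0 by 0.63. This conversion has limited support, so she should check it against blind hand counts before attributing anything to noise.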